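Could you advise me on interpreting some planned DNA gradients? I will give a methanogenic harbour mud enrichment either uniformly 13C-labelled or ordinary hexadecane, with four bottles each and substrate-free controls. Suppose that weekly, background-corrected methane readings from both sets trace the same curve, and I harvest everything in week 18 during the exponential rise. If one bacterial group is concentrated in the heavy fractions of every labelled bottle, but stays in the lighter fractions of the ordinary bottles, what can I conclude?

Cells that grow on 13C build denser DNA, which moves into heavier gradient fractions. The unlabelled bottles show where the same organisms' DNA lies without that extra mass.

This comparison can mislead when the treatments are at different growth stages. Methanogenic enrichments can degrade labelled hexadecane many weeks later than ordinary hexadecane, for reasons still unknown. When that happens, each treatment needs harvesting during its own exponential phase.

In your case, the methane curves coincide for the actual culture and reagent lot. There is no delay to allow for, and week 18 samples corresponding stages.

Analyse the gradients as usual. Measure the density of each fraction, plot the group's abundance against density, and confirm that its peak shifts relative to the unlabelled replicates. Such a shift shows incorporation of carbon from hexadecane, although it cannot alone distinguish the first attacker from a partner consuming its products.

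Keep the shared harvest date, and conclude from a consistent shift that this group assimilated carbon derived from hexadecane.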